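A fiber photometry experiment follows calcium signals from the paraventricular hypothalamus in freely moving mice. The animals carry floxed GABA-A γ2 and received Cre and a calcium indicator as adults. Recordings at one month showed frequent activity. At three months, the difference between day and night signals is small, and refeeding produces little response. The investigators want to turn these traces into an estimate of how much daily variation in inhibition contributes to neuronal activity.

Begin with what the fiber collects. Approximately,

F(t) = B + N × q × a(t),

where B is background, N counts living labeled neurons, q is brightness per unit activity, and a is mean activity. The daily swing is therefore N × q × Δa. It shrinks if activity flattens or if neurons disappear. Dividing by baseline does not remove N, because background remains.

Adult γ2 deletion can leave cells active at one month and kill them during the next two, so N needs its own measurement. Count neurons without relying on indicator fluorescence, and stain for cleaved caspase-3, at four, eight and twelve weeks. Include Cre-injected wild types to detect vector damage. Evidence for this timing is limited, so establish yours.

To isolate Δa, preserve inhibition while removing its rhythm. Combine the floxed allele with a Rosa26 lox-stop-lox γ2 copy and deliver Cre in adulthood. Verify near-normal, constant protein at four times of day, persistent inhibitory currents without a day–night difference, and survival through the last recording. Then compare swings with controls.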